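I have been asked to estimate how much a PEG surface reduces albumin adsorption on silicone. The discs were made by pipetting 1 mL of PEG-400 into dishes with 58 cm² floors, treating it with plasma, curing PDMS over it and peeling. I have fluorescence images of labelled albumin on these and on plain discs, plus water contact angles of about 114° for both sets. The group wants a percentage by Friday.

I cannot estimate PEG's effect from discs that wet like bare silicone. That millilitre stood about 170 μm deep. Beyond roughly 50 μm the plasma-formed skin fails, probably because its wrinkles cannot reach the floor for support.

I need new discs cast over 20–30 μm. I will flood plasma-activated, preweighed dishes, drain them facing downward at 35° under vacuum for an hour, and reweigh, adjusting the time until 0.13–0.20 g remains. Then I will treat and cast, and compare albumin binding only once the rinsed faces read about 20° or less.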